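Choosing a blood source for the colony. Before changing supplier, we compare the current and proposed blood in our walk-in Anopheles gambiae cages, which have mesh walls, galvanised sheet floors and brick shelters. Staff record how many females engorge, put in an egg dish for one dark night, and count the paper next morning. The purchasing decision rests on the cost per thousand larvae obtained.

Collect under a dim dish lamp before ranking suppliers. In unbroken darkness, females often lay on reflective flooring, so good blood can appear poor.

1. Two to three days after feeding, cover a soaked sponge with filter paper in a 16 cm dish. The sponge prevents drying.
2. Set it beside the bricks before dusk, so resting females have it nearby.
3. Direct a cool lamp at it, just bright enough to pick it out, until morning. This is the essential step. Bypass the room timer and light all cages alike to keep the comparison fair.
4. Clean marked floor patches beforehand and count their eggs afterwards, because the lamp is supported only by practical experience. Estimate floor eggs as patch eggs × floor area / total patch area.
5. Calculate dish eggs / (dish eggs + floor eggs). If this is low or differs between cages, adjust the lighting and repeat, since losses would distort the ranking.
6. Score hatching in about 200 eggs after three days, because only viable eggs count. Cost per thousand larvae is 1,000 × blood cost / (dish eggs × hatch fraction).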